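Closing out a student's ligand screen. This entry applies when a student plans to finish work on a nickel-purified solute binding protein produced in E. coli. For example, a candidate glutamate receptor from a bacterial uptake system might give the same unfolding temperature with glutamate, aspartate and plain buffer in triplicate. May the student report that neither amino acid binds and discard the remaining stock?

1. Keep the stock. Limited evidence, largely from an arginine-binding protein, shows that an ordinary preparation can give no shift where an exhaustively dialysed one gives roughly 10 °C. Replicates cannot exclude this.
2. Run four successive dialyses, stirring vigorously, to address both possible causes: retained host ligand and interfering contaminants. Theory predicts that even loaded protein should shift, but that is no reason to skip this.
3. Retest both amino acids to see whether binding was missed.
4. Take shifts exceeding about 2 °C to calorimetry. Otherwise, leave the ligand unassigned and try more compounds.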